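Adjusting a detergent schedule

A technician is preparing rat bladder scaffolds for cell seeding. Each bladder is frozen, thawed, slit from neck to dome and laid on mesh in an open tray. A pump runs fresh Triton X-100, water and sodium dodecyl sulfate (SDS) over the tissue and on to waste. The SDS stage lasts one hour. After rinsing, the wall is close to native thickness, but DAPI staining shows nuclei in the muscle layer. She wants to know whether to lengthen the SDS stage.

Longer exposure is the right thing to try here.

It would be the wrong first move for a whole bladder fed through the ureters and emptying through the urethra. Such an organ fills, and tends to retain DNA while losing matrix, possibly because the wall stretches and spent fluid lingers. The remedy there is to cut off the apex before adding detergent time.

These bladders, however, have been slit open. They have no cavity to fill, and spent solution already runs to waste. Their normal thickness also fits simple undertreatment, so proceed as usual.

1. Treat matched pieces with SDS for one, two and three hours, holding everything else constant.
2. Rinse with deionized water for 24 hours.
3. Compare DAPI staining, DNA, collagen, glycosaminoglycans and thickness with native tissue.
4. Adopt the shortest exposure that clears nuclei, confirming that the matrix remains near native.

Judge DNA against the usual limit of 50 ng per milligram of dry tissue, and test a scaffold extract for cytotoxicity before seeding.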